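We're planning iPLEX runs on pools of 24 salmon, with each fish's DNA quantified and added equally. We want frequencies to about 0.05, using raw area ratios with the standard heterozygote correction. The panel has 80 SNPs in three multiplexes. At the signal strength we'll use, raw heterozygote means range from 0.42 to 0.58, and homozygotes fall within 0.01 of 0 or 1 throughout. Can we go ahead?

Uneven representation of the fish is covered by your equal inputs. What I checked was the reliance on a single central standard, which leaves the extremes wrong whenever an empty channel yields appreciable signal. On some iPLEX panels, absent alleles collect enough area, probably from baseline noise, to scatter homozygotes inward and make fixed pools seem variable. Those panels call for subtracting each area's uncertainty and calibrating on three genotype means.

That fault would show in the homozygotes themselves, and yours sit within 0.01 of their ideal values at the relevant intensity. There is practically no scatter to remove and no endpoint to relocate. What remains is modest imbalance between alleles, which is just what your correction handles.

Go ahead as planned. For each SNP, take k as the mean A/B area ratio of the heterozygotes, and calculate the pool's B frequency as kB/(A + kB).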